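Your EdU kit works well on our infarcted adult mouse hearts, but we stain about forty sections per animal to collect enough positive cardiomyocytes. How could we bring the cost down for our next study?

The easiest saving is usually less reaction cocktail per section. A hydrophobic barrier or coverslip lets about 50 µL cover a mouse heart section, provided you keep the reagent proportions unchanged and use a humid chamber.

- If you label in the first week after permanent ligation, try days 12 to 15, when cardiomyocyte DNA synthesis can be roughly tenfold higher. Pilot this first, since timing may vary with strain, sex and age.
- Mount several sections close together, and mix only what you can apply within 15 minutes.
- Scan whole sections if you currently sample fields, so each yields more positives.
- If you give single pulses, consider repeated injections or a minipump, buying EdU separately in bulk. You'll need fewer sections, although any schedule change means the percentages won't be comparable with your earlier study.
- For large runs, separate fluorescent azide, copper sulfate and fresh ascorbate cost less, but need optimizing.

Test staining changes beside your current protocol on adjacent sections. Also reanalyze your existing data using every second section, since twenty may give nearly the same precision.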